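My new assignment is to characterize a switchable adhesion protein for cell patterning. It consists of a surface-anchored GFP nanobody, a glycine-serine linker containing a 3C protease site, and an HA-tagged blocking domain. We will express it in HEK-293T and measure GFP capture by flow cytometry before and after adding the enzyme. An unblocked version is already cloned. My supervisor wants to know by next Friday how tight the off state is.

Could the cells remove the block before I do? That is a concern with broadly MMP-cleavable linkers, because HEK-293T expresses MMP-2, -11, -15, -16 and -17. Those constructs can emerge almost fully active, marimastat only partly protects them, and complete masking can require deleting all five genes. Experience of this varies among labs, so it needs checking construct by construct.

My linker, though, is cut by 3C, which these cells lack. It is the very linker I would choose as a control for host cutting. Ordinary HEK-293T will do, with no inhibitor or editing.

1. I'll seed replicate wells for mock, blocked and unblocked conditions and transfect them at about 70% confluence.

2. I'll replace the medium with Opti-MEM after 24 hours and collect the cells at 48 hours, using an enzyme-free buffer to preserve surface proteins.

3. I'll divide each sample in two, giving one half 3C and the other buffer alone for the same time at the same temperature.

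4. After washing, I'll incubate everything with one concentration of GFP, wash again, and run the cytometer. I'll also stain for total surface construct so that I can adjust for expression.

5. From the adjusted signals, I'll work out (undigested − mock)/(unblocked − mock). That fraction is the leak my supervisor is asking about. The digested sample should come close to the unblocked one.

6. I'll run a western for HA and the nanobody. I expect full-length protein before treatment and a shorter, untagged product afterward, which also checks that the linker survived culture.

If intact protein captures much GFP, I'll take that as a weak blocking domain and improve it. If activation is poor and the upper band remains, I'll extend the digestion. I can seed tomorrow and finish before the deadline.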